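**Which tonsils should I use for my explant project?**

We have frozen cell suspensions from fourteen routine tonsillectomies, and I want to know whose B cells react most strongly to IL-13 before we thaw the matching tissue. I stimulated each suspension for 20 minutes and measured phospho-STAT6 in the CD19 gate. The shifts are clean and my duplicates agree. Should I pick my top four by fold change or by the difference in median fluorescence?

**Best answer**

Either calculation could pick the wrong four. People make differing amounts of IL-13Rα1-LOR1a, a short-tailed receptor isoform that still triggers STAT6 phosphorylation but opposes the full-length receptor's induction of many genes. A tonsil can therefore look excellent at 20 minutes and do little afterward.

Choose by next-day CD23 instead. Purify B cells by negative selection and culture them with and without 20 ng/mL IL-13. At about 24 hours, stain for viability, CD19 and CD23. Score each tonsil as the percentage of live B cells positive for CD23 with IL-13 minus the percentage without it. Both wells must spend the same time in culture, since starting CD23 varies and drops quickly. If positivity nears 100%, reduce the dose.

Keep your phospho data as supporting information. A strong shift with little CD23 induction suggests a downstream defect, while failure of both may just mean damaged cells.

The donor evidence is limited and comes from blood, so plot the two readouts against each other for your tonsils and repeat the extremes from another vial.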